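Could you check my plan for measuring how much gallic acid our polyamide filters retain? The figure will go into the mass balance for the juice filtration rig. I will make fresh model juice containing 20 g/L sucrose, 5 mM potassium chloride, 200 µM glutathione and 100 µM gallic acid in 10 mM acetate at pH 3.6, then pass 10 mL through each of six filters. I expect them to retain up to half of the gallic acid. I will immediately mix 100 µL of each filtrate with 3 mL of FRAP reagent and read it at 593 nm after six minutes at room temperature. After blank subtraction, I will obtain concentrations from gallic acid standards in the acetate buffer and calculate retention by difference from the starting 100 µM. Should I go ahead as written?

Retention by difference works only if gallic acid gives the same color in our filtrates as in our standards, so we should consider what differs between them.

Sucrose is nonreducing and will barely hydrolyze in fresh juice at room temperature. The potassium chloride is harmless, and our acetate matches the reagent's pH. Nor should we exhaust the reagent, since gallic acid is diluted to at most 100 × 0.1/3.1 = 3.2 µM, against millimolar ferric iron.

That leaves glutathione. Alone, it reacts sluggishly in FRAP at this pH, so we might expect a small contribution that a juice blank would remove. But as iron oxidizes gallic acid, it creates semiquinones and quinones, which thiols can reduce or add to. Either route can restore an oxidizable phenol, which then reduces more iron. With two glutathiones per gallic acid in the feed, we risk substantial extra color that appears only when both are present. No blank would capture that, and prompt reading wouldn't prevent it, because it arises in the assay itself.

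Against buffer standards, we would then overestimate the filtrate concentration and underestimate retention, perhaps even obtaining a negative value. Dividing by a measured feed reading wouldn't reliably rescue us, either. At half retention, the glutathione to gallic acid ratio could rise from 200/100 = 2 to 200/50 = 4, so the enhancement need not stay proportional.

We should therefore change the calibration before going ahead. Let's prepare standards from 0 to 100 µM gallic acid in the same fresh model juice, holding glutathione at 200 µM, read them at six minutes and allow for curvature. As one precaution, we should filter juice lacking gallic acid, spike it afterward to 50 µM and check that it matches that standard, since glutathione loss on the filter could undo the match.

I expect the juice standards to read higher than buffer standards. I am unsure by how much, but fairly confident that this calibration will give us a sound retention figure.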